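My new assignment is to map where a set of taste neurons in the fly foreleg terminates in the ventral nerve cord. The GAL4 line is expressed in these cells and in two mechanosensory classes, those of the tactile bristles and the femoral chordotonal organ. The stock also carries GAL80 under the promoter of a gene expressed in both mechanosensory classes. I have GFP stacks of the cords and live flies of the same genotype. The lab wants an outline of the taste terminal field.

It is tempting to outline all the GFP and call it taste input. But that treats the genotype as proof that both mechanosensory classes are dark. A GAL80 transgene can work in one class and fail throughout another that expresses the same gene, probably because the amounts of GAL80 and GAL4 differ. My outline would then include touch or proprioceptive territory. I know of no general failure rate, so I have to look at this stock.

First, I will put all three classes on my scoring sheet. A class comes off only when I have located its cells and seen that they lack GFP. Silence in the bristle neurons will not clear the chordotonal organ.

Second, I need the somata, and this is where most of my effort belongs. They lie in the leg, so the existing cord stacks cannot supply them. I will prepare legs and cords from the same flies, keep them paired, and identify labeled cells by position and an independent neuronal marker. I will use the same GFP reporter as in the mapping.

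Third, if either mechanosensory class is still labeled, I will mark its projections in that animal's cord before touching the taste fibers, using established single-cell anatomy as my guide.

Fourth, I will call what remains provisional taste input. This only works where the other arbors are known and distinguishable. Axons packed together in the leg nerve, and any terminals I cannot separate, will stay unassigned.

Fifth, I will compare the outline with one from an independent, narrower driver for the same taste neurons, paying most attention to where the axons stop. That line needs its own leg inspection, and perhaps a bright cytosolic reporter if it is weak.

If I can verify that only the taste neurons are labeled, I can skip the exclusion and outline their terminals directly.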